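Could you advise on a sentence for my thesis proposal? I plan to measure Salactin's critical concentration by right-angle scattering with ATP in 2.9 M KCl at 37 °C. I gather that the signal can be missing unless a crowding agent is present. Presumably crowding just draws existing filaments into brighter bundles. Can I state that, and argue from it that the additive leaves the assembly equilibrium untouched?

You can call crowding the likely explanation, but you can't present it as demonstrated or use it to claim an unchanged equilibrium. It remains open whether the additive, PEG, gathers existing filaments or helps them form.

Here is what you can say outright. Under your conditions, Salactin sediments with ATP, although its scattering can stay at baseline without PEG. In roughly 17% PEG it makes long bundles with ATP and none with ADP, and its scattering threshold lies near the PEG-free pelleting threshold. That closeness supports the assay without settling the mechanism.

Build the proposal on the measurement. Titrate around 1 µM protein in 17.6% PEG 8000 with 3 mM MgATP, including matched ADP controls and protein-free blanks. Read at 315 nm after three hours at 37 °C and find the blank-corrected onset. Pellet a PEG-free series as your reference, expecting it to come out about 0.1 µM higher.

For your sentence, write: "PEG 8000, which probably acts through crowding, will be included to obtain an apparent critical concentration by scattering."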